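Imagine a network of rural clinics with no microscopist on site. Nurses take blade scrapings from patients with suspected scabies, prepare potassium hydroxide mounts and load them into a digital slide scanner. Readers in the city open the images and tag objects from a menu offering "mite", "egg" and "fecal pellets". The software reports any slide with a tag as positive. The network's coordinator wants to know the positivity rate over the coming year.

Most of you would begin by making sure that the scanner captures the whole coverslip and that readers open every tile. That is sensible, but think about someone who reaches a tile showing one detached leg. Nothing on the menu fits, so she moves on, and the software reports a negative. The mite was cut, and any empty eggs had hatched, before the camera was involved. You face the same loss as at the eyepiece, potentially approaching a third of positives, though smaller where pellets rescue the slide or readers tag pieces anyway.

So the main repair is to the menu. Add a "mite fragment" tag for loose legs, bits with mouthparts and bits of body, even those showing merely a few spines or one long bristle. Add an "eggshell fragment" tag for shells sprung open like a V, halves shaped like boats, fine slivers and ragged scraps. Reserve "mite" for mouthparts plus most of the body in one view, and "egg" for an entire shell. Allow pellets only in piles, with two experienced readers concurring if the diagnosis hangs on them.

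Next, teach all five tags from example pictures, and have everyone review the full image at detail equivalent to 100×. Debris can mimic slivers and scraps, so save those views and get another opinion before the clinic throws the mount away.

Then divide slides with any accepted tag by slides reviewed. Run the calculation again with both new tags switched off, and the drop tells you what they contributed. Run it once more, ignoring just slivers and scraps, to see how much rides on the doubtful objects.

Report all three results. My rough third rests on limited evidence from ordinary microscopes, so never use it to adjust a count. And remind the clinics that a patient with an untagged image may still have scabies.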